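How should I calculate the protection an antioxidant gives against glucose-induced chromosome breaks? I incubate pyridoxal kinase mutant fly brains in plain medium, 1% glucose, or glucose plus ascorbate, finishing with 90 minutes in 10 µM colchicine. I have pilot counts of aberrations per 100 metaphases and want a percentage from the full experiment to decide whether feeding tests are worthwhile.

Secure the arrest first. Glucose leaves around 40% of mutant mitoses with spindles despite colchicine, which may cost you scorable metaphases. Include 1.7 mM tyrosine throughout in every group to roughly halve that. Avoid using pyridoxal phosphate for this, because it suppresses breakage and could mask ascorbate's effect.

Then calculate protection as 100 × (G − A) / (G − B), using aberration frequencies for glucose (G), glucose plus ascorbate (A) and baseline (B).

Your pilot remains usable, since tyrosine seems not to change breakage. Evidence is limited, so include a tyrosine-free glucose group to check.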